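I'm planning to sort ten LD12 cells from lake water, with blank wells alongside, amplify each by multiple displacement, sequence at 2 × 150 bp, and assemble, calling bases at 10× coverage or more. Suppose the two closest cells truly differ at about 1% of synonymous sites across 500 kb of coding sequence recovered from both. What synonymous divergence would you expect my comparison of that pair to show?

Your 500 kb of shared coding sequence contains roughly 110,000 to 125,000 synonymous sites, so 1% divergence means about 1,200 real differences. Any artefact has to be measured against that number.

If the answer came out wrong despite clean blanks, the first suspect would be amplification error. Each reaction starts from about one genome, so an early miscopied or damaged base can dominate the reads and pass a 10× threshold. However, phi29 polymerase proofreads, with an error rate of roughly one in 100,000 to one in a million, and most errors arise too late to reach the consensus. Even allowing a pessimistic one false call per 10,000 bases in each cell, you would gain about 100 differences across the pair, of which roughly 25 would be synonymous. That moves 1.00% to about 1.02%. Doubling your estimate would take around one false call per 200 bases in each assembly, far beyond what is plausible.

The other thing blanks cannot reveal is a well containing two LD12 cells, which could yield a mosaic assembly. That is uncommon with stringent single-cell sorting and should show up as many mixed base calls where both genomes amplified. Uneven amplification and chimeras mainly cost you coverage and contiguity, and you are already restricting the comparison to sequence recovered from both cells.

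I would expect you to measure about 1% synonymous divergence, with counting uncertainty of roughly 0.03 percentage points if you treat those sites as a sample of the genome, and somewhat more if differences cluster. Any upward bias from amplification should be a few hundredths of a percentage point at most. It would matter for nearly identical cells, but it will not materially change this comparison.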